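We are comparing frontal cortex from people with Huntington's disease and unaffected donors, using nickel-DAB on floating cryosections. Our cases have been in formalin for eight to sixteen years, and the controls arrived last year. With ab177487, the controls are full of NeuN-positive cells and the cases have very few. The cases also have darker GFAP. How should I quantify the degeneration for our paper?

After years in formalin, whether a neuron stains for NeuN depends heavily on the particular antibody. Your rabbit monoclonal performs well at around one year but can lose almost all signal by five, so these slides cannot yet establish degeneration.

Look for neurons in adjacent cresyl violet sections. Then restain your oldest case and a control with Abcam ab104224. I recommend this mouse monoclonal because it can work on twenty-year-old material, which clonality alone would never predict. Use 20 minutes of pH 6.0 citrate retrieval in a boiling bath, a 1:5,000 dilution for 18 hours at room temperature, and an anti-mouse secondary. Develop both equally. If neurons reappear, restain the entire series.

Your GFAP difference is also uncertain. Prolonged fixation can raise that signal while lowering NeuN, Iba1 and Nissl. Request controls fixed for eight to sixteen years, since a covariate cannot reliably disentangle groups whose durations never overlap. Support for these trends is modest, and GFAP behaves differently in other hands, so compare the old and recent controls to see what storage does in yours.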